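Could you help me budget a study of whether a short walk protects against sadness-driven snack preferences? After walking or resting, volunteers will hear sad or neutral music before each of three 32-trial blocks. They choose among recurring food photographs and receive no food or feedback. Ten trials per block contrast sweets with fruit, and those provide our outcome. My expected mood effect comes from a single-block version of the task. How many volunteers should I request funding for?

Change the schedule before budgeting. Put all 30 sweets-versus-fruit trials in the opening block, and power the walking-by-mood interaction there. More music can restore sadness ratings without restoring the effect on choices. Your present layout could shrink that effect by a third to a half, leaving less for walking to prevent and requiring two to three times the volunteers. Simulate recruitment using your single-block estimate and the smallest protection worth detecting. Those losses rest on limited evidence, so check choice differences by block in a pilot.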